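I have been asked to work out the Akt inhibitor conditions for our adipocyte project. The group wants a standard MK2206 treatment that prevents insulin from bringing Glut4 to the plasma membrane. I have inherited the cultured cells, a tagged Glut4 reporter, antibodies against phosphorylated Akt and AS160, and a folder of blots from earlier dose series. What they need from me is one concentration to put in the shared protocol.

My first decision is which readout sets the dose, and it has to be translocation itself. The blots are tempting, but MK2206 can eliminate the Glut4 response while plenty of AS160 T642 phosphorylation survives. If I chased an empty lane, I would pass over effective doses and use too much drug. Scaling the band down by some factor won't help, since it could still predict function where there is none. Akt S473/474 phosphorylation can fall a long way without affecting translocation, and glucose uptake includes Glut1, so neither is a substitute.

This is what I will do.

1. I will express HA-Glut4-GFP with or without the MK2206-resistant mutant Akt2-W80A, keeping both near endogenous levels.
2. After two hours without serum, cells will get vehicle or 0.01 to 10 µM drug in half-log steps for 60 minutes, then 30 minutes with or without 1 nM insulin.
3. I will stain HA without permeabilizing and measure background-corrected HA/GFP in about 50 cells per condition, in at least three experiments.
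4. I will calculate the remaining fraction as (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).
5. I will pick the lowest dose within a tolerance fixed beforehand, 5–10% depending on noise. I expect about 1 µM to be enough. Blots will only confirm that the drug reached Akt.
6. At that dose, mutant cells must translocate normally, with an insulin dose-response matching uninhibited controls. Without drug, the mutant should change nothing. A viability test could not establish specificity this way.

The mutant's resistance is established only up to 1 µM, so failed rescue above that could mean mutant inhibition or off-target effects.

Results from other labs are mixed, so I will compare bands and surface Glut4 in our own cells. The protocol will also call for a new titration with saturating insulin, shorter pretreatment, other cells or other Akt outputs.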